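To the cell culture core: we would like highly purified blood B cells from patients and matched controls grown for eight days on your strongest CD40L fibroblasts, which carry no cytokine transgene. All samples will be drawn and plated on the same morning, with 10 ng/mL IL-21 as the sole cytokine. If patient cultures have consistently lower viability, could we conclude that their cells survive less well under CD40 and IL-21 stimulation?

Unequal storage often clouds patient comparisons, but your same-morning handling removes that objection. We also considered your use of a stimulus at its maximum, since a strong signal can become harmful in combination with another. In these cultures the troublesome partner is IL-4, which can cut viability at 1 ng/mL and does more damage on high-CD40L feeders. A difference between groups could then reflect sensitivity to that pairing.

That requires IL-4 in the wells, and neither your medium nor these feeders supply it. Without it, strong CD40L expression carries no known survival penalty.

So yes, the result would support poorer survival of the patients' B cells under the stimulation you describe. We will use the strong clone and IL-21 as requested, and report viability and absolute live counts for each donor on day eight.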